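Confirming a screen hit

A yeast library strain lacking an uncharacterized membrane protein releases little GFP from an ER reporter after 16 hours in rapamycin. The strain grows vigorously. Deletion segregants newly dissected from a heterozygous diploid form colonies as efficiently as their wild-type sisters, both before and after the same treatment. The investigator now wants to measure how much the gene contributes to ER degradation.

A vigorous library strain misleads when suppressors hide the sickness of the true null, as can happen with severe actin-patch defects. Remade cells may then die overnight, requiring acute depletion and an early readout. Here, newly derived nulls already survive the full treatment, so the standard endpoint is appropriate.

Introduce the reporter into several segregants, treat them alongside wild type for 16 hours, and blot for GFP. Divide free GFP by the sum of free and fused GFP, then normalize to wild type. Check GFP-Atg8 cleavage to establish whether any defect is selective.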